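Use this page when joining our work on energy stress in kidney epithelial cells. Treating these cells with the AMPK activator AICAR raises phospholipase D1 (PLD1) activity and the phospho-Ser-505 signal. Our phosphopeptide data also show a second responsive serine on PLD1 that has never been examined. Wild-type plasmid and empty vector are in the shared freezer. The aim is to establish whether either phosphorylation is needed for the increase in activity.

1. Build S505Q for the known site. Glutamine prevents phosphorylation and keeps basal lipase activity, whereas the usual alanine reportedly wipes it out. An enzyme that cannot work fails to respond whether or not the phosphate matters.
2. Build alanine and glutamine versions of the second site together. The preference for glutamine rests on a single position, and either residue could succeed elsewhere.
3. Assay every mutant (M), wild type (W) and empty vector (V) without AICAR, at matched expression. Calculate (M − V)/(W − V), since endogenous lipase can otherwise make a dead mutant appear functional.
4. Accept values near one within replicate error, and reject those near zero. Record the choice now, so that an attractive drug response cannot sway it.
5. If nothing passes at a site, leave its role unresolved. The substitutions may be damaging, or resting activity may itself need that phosphate.
6. Compare accepted mutants with wild type, with and without AICAR, giving absolute and fold values. A missing rise implicates the site only if the baseline is normal, AMPK still responds and the mutant's phosphorylation decreases.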